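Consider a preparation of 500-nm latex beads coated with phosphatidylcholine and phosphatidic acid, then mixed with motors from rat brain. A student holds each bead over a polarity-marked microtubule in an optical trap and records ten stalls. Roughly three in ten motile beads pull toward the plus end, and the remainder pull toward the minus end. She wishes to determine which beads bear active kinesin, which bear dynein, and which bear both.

Her observations fit two quite different populations. The beads might each bear one motor type, or all might bear both, with direction decided by the side that lands on the microtubule. Additional stalls cannot be relied on to separate these cases, because they keep sampling the same small contact region, probably owing to restricted rotation.

The independent trial is the placement. To obtain another, she lifts the bead away from the microtubule and coverslip, switches off the trap just long enough for it to tumble without being lost, and retraps it. She returns it to the same microtubule and allows about 45 seconds for activity. A bead that has stalled clearly in each direction bears both motors.

Assume similar beads and independent placements, with plus-ward probability p = 0.3. If all bear both motors, the fraction reversing on one retest should be 2p(1−p), or 42%. Single-motor beads never reverse. The probability of missing a motor after n active placements is pⁿ + (1−p)ⁿ, which first drops below 5% at nine. These formulas are idealized, so she should compare them with her observed reversal rate.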